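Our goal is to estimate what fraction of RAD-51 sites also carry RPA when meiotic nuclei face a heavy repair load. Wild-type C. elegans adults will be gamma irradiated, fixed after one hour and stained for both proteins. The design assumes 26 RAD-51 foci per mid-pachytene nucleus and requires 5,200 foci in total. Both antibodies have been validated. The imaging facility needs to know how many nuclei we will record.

We will budget for 200 nuclei, which suffices only if the dose delivers 26 foci each. Standard break yields suggest about 12 Gy, but nuclei gain only around 0.7 foci per Gy, a third of that prediction. We would get half the intended load and sample. We will instead start from (26 − 5) / 0.7 = 30 Gy. Since other laboratories report mixed results, we will check counts from 0 to 45 Gy before booking. We will avoid 60 Gy or more, which alters where foci lie along chromosomes.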